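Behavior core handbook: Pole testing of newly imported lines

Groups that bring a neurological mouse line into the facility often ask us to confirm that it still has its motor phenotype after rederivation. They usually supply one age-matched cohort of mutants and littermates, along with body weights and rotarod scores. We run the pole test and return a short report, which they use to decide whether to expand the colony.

Judge each line by how it descends as well as how long it takes. Requiring mutants to be slow could disqualify a good colony, because animals with rotarod deficits sometimes reach the bottom first.

1. Write down an expectation for the line and age, since direction varies. BACHD mice can be fast from 2 to 12 months. N171-82Q mice can be fast at 6 to 10 weeks, with males turning slow by 14.
2. Pilot on our pole and test two-sided, because other facilities' findings conflict.
3. Start mice head-up on a rough rod, 15 mm by 80 cm. Train one day and film five trials the next, at least 30 minutes apart to limit fatigue.
4. Score starting latency, turning time, total time, slides and falls separately, since one total hides loss of control.
5. Reanalyze controlled descents alone and list exclusions by genotype, because averaging the shortest trials can favor slides.
6. Read the results beside the rotarod scores. Extra speed with extra errors is no evidence of good coordination.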